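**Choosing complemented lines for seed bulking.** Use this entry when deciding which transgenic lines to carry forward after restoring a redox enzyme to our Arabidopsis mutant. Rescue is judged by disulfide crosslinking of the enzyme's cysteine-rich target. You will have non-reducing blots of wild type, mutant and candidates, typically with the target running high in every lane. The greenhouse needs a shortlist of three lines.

1. Hold the shortlist until your assay separates wild type from mutant. Lightly and heavily crosslinked protein can both run entirely as oligomer, making failed rescues look successful.
2. Extract without reductant, adding 100 mM N-ethylmaleimide, because disulfides can form after lysis. If measurable monomer now accompanies the oligomer, score those lanes.
3. Otherwise, run both controls side by side in SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol. Intermediate doses should free weakly linked subunits first. The range is provisional and goes high because even 4% may reduce this target incompletely.
4. Match protein concentration, exposure time and heating, since each affects how far reduction proceeds.
5. Transfer everything, wells included, so that large species count in oligomer/(monomer + dimer + oligomer).
6. Fix a dose that leaves wild type clearly mixed, since complete reduction makes all lines alike again. Confirm that the controls differ in the same direction across informative doses.
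7. Shortlist candidates that match wild type at that dose in independent extracts. Repeats matter because this lightly tested assay measures crosslinking only indirectly.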